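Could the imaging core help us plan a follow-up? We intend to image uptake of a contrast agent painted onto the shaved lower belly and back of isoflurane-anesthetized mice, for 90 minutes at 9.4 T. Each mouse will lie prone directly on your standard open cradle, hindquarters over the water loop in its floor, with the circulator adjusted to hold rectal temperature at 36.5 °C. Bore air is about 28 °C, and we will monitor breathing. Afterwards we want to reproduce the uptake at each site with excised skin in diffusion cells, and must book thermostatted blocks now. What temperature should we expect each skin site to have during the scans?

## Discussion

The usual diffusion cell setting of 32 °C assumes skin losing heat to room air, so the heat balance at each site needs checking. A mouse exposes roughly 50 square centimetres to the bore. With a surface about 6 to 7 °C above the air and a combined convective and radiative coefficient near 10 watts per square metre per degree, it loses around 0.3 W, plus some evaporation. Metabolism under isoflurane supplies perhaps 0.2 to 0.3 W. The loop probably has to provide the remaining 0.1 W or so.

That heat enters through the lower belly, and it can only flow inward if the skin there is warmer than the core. How much warmer? The excess is the deficit divided by contact area and conductance, and I know none of them well. Passing 0.1 W through 5 square centimetres of tissue 3 millimetres thick takes only a degree or two. Passing 0.2 W through 2 square centimetres over the pipe takes about seven. Both are plausible, so the arithmetic cannot exclude a very hot patch.

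The actual size is known only from experimental measurement. On a conventional cradle in 28 °C air, holding a normal rectal temperature drives the skin contact to about 47 °C over the loop and 44 °C at mid-trunk, which is noxious heat. The back stays near 35 °C. The evidence covers few animals, and deeper skin may be cooler than the interface, so your exact values remain open.

I would plan for 44 to 47 °C at the lower belly and 35 °C at the back, and book separate blocks covering those values. Before setting them, record each site in a pilot mouse inside the bore, using fibre optic probes calibrated in the field, with the belly probe directly over the loop. If contact exceeds about 39 °C, warm the enclosure to about 36 °C and turn the floor down. That should bring both sites close to core, and the cells should then follow the new readings.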